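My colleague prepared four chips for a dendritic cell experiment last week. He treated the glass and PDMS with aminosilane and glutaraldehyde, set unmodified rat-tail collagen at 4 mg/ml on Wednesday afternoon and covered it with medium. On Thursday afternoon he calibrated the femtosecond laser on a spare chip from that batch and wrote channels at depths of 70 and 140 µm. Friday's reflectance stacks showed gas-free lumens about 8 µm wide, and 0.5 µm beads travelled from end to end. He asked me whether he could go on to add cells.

He can, and his reading that the channels are open is sound. Laser-written channels are at risk when they are made straight after thermal gelation, because the fresh collagen closes as the bubbles collapse. His collagen sat under medium from Wednesday afternoon to Thursday afternoon, so it had about 24 hours before writing. That concern does not apply, and I reviewed the remaining work in the ordinary order.

1. The surfaces were prepared correctly. Aminosilane followed by glutaraldehyde anchors collagen that would otherwise tend to pull away from glass and PDMS.

2. The calibration matched the samples. His spare chip shared their composition and age, so its cavitation threshold was the relevant one. He should record the power and scan speed, whose ratio sets the dose while the optics stay fixed.

3. Both layers reached the intended size. Horizontal channels tend to become narrower farther into the gel, so he should keep a separate record of the settings for each depth.

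4. The measurements describe the lumens themselves. Bubbles may last for two hours and flatter an early image, but he collected his stacks the following day, with no gas present.

5. Continuity was tested at the right point. Beads travelling the whole length show that the channels connect, and he ran them before there were any cells to block the flow.

6. The next step is to seed as planned and watch how the cells enter. About 8 µm is a sensible starting width for single-file movement, although it needs tuning for each cell type. If entry is poor, he can widen the next set slightly, remembering that channels around 12 µm connect more readily but can admit several cells together. If cells already travel side by side, he can try narrower ones.

I see no reason to recast the chips or add any further wait. They are ready for the experiment.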